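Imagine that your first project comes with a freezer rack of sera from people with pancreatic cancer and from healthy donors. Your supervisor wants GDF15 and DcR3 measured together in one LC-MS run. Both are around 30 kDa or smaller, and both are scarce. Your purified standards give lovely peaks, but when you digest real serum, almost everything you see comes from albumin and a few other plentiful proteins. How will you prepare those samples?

You can precipitate the plentiful proteins with acetonitrile and keep the small ones in the liquid. Whether that works depends on something you would hardly think about, which is what you dilute the serum in. Use pure water.

I know you have been trained to keep proteins in buffer, and you might choose 50% solvent to be kind to them. But the abundant proteins come down between about 50% and 60%, so you need the top of that range. In water, your markers can stay dissolved there. Add salt and they precipitate earlier, along with the albumin, and you may have no usable percentage left. So avoid PBS and phosphate, and distrust other buffers. Should you add urea to free whatever albumin is carrying? No, because acetonitrile already loosens protein folds, and urea may stop albumin precipitating.

Take 50 µL of serum, add 50 µL of water, and mix in 150 µL of acetonitrile. That makes 60%. Give it ten minutes in a sonic bath at 20 °C and ten minutes at 12,000 × g. Collect the liquid and vacuum-dry it. Expect to remove roughly nineteen parts in twenty of a typical abundant protein. To approach 1 ng/mL, plan on 100 µL of serum, everything else doubled, and size exclusion afterwards.

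Now, the evidence on salt is only qualitative, and serum is salty already, so check before using precious samples. Run 45% to 70% in steps of five. Examine liquid and pellet, staining for albumin and blotting for each marker. Pick the lowest percentage that separates them, and if none does, dilute with more water.

Finally, spike intact markers into one aliquot before precipitation and into another's supernatant afterwards. The ratio is your recovery. Labelled peptides added later cannot tell you what went into the pellet. Individual readings may vary by about a third, so validate each marker separately.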